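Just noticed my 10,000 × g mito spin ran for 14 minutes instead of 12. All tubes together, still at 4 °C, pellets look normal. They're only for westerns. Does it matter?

No, two extra minutes at 10,000 × g and 4 °C won't matter for westerns. That's within the usual 10 to 15 minute range, and all the tubes had the same spin, so carry on as planned.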